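## Loose carotenoid can mimic a mutation effect

When comparing mutant and wild-type photosystem I (PSI) by absorption, it is unsafe to assign every difference to the complex's own pigments. Even after ion exchange and two sucrose gradients, cyanobacterial PSI preparations can carry unequal amounts of loosely bound carotenoid. An excess in the wild type produces a carotenoid-shaped dip at 350–520 nm in the mutant-minus-wild-type spectrum, even when the mutant retains all its structurally resolved carotenoids.

## Run one more gradient

Repurify both samples. This largely removes the loose-carotenoid signal and leaves the chlorophyll difference in the red (Qy) region nearly unchanged.

1. Record room-temperature spectra of both trimer samples at an optical density of 0.8 at 680 nm in 30 mM Tricine-NaOH pH 8, 15 mM NaCl, 0.05% dodecyl maltoside (DDM).
2. Dilute the purified stocks to 50% with 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% DDM.
3. Load onto 10–30% sucrose gradients in that buffer and spin at 242,832 × g for 12 hours.
4. Collect the trimer bands and record spectra as before.
5. Normalize each spectrum to its 550–750 nm area, scaled by its own chlorophylls per monomer (for example, 95 for wild type and 96 for a mutant with one added chlorophyll). Subtract wild type from mutant at each stage and overlay the results.

## Why it works

Carotenoids are hydrophobic and can travel with detergent-solubilized complexes. They absorb blue-green light, overlapping the chlorophyll Soret band but not Qy. Absorption spectra and solvent extracts count loose and integral pigment together, whereas the extra gradient separates them.

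Why preparations differ in loose carotenoid is unknown. Chance carryover and a real strain difference are both possible. The gradient distinguishes loose from tightly bound pigment either way, but keep the earlier spectra, because it would also erase a real difference in the loose pool.

## Check the overlay

If only the carotenoid feature vanishes, treat it as loose pigment; if it persists, follow up with pigment analysis and independent preparations. If the Qy difference also changes, look for damage or free chlorophyll.

## Where this applies

This behavior is established for DDM-purified trimers from Synechocystis PCC 6803 wild type and its Red_a mutant, where two gradients suffice for the Qy difference. Other mutants, species, detergents, PSI monomers and photosystem II are untested, so treat loose carotenoid there as an open possibility.

By default, run both samples through one more gentle gradient before interpreting the carotenoid region, and assign only persistent features to integral pigments.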